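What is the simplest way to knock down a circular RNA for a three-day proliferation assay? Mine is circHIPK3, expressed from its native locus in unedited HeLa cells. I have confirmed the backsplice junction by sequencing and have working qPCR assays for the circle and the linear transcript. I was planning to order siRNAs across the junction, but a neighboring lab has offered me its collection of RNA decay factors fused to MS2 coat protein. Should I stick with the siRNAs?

Yes, order the siRNAs.

That collection would be useful if your circle carried MS2 hairpins. In that situation, people can go wrong by dismissing cap and tail factors, since tethered CNOT7 and DCP1A can strongly suppress protein output from circles. Your RNA comes from an unedited locus, so the coat protein has no hairpins to bind. Their activity when tethered gives no reason to expect selective knockdown of your circle.

Design two or three siRNAs that span the backsplice junction, keeping it near the middle so that neither half pairs extensively with the linear message. Argonaute 2 cuts within the paired region and needs no free end on its target. Transfect at around 10 nM alongside a nontargeting control.

At about 48 hours, measure both transcripts with your qPCR assays. Keep the siRNAs that lower the circle and spare linear HIPK3, and confirm that knockdown lasts through day three. Junction siRNAs overlap heavily, so also include a control that matches only one side of the junction before attributing any growth change to the circle.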